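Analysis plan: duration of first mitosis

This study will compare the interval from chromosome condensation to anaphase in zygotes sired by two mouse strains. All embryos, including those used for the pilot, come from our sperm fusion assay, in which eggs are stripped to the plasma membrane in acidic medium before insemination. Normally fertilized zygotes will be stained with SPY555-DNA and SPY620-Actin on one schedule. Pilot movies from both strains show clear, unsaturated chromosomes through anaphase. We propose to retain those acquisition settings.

The standard practice is to fix exposure from a pilot and use it throughout, which can fail if pilot and experimental embryos are prepared differently. Mouse zygotes reportedly label much more strongly with these dyes after acid removal of the zona pellucida. Settings established on intact embryos can therefore saturate zona-free ones.

Here, every egg loses its zona before insemination, and the pilot embryos were treated in the same way. There is no coat left to remove and no mismatch in preparation. We will therefore keep the pilot settings for both strains, with no further acid treatment or separate calibration.

For each embryo, duration will be the time of first chromosome separation minus the time of first visible condensation, scored blind to strain. We will summarize durations by sire and report the difference between strains with a confidence interval. Routine quality checks will cover saturation at metaphase and loss of focus. Unstained siblings from the same assay will show whether labeling and illumination affect the timing or success of cleavage.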